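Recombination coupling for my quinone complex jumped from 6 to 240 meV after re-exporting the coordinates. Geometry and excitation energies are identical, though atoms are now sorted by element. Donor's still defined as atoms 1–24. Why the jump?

Your donor definition is almost certainly wrong now. After sorting, atoms 1–24 probably span both molecules, so the charge partition and coupling change while the excitation energies stay the same.

1. Restore the original order, or match coordinates between the files to get the new donor indices. If your program needs contiguous fragments, put the donor atoms first.
2. Rerun the coupling. You should recover about 6 meV, with close to one electron transferred if it is a clean CT state.
3. Recheck any other files from that export, including index-based constraints.

Discard the 240 meV value, which would inflate the rate 1,600-fold. Assigning fragments by connectivity and checking their formulas in your script will stop this happening again.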